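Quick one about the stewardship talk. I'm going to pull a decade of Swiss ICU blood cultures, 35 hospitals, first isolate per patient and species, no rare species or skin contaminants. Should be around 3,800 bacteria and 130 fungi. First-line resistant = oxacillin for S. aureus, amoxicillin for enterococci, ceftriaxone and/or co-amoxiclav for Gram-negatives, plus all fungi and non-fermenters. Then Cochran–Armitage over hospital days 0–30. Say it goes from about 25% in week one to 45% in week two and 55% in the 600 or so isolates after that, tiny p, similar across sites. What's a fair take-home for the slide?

Your definition counts fungi and non-fermenters as resistant automatically, so the curve combines a changing species mix with resistance within species. Much of the rise could come from E. coli and susceptible S. aureus giving way to Pseudomonas, Enterobacter, E. faecium and Candida. That would matter if you were claiming that organisms acquire resistance during the stay. For choosing empirical treatment, though, the drug misses whether resistance is intrinsic or acquired, so the combined measure suits your purpose.

The trend itself would be convincing. With 600 isolates, the late figure has a 95% interval of roughly four points either way, against a rise of thirty. Keeping only first isolates stops persistent infections from being counted repeatedly, and agreement across sites makes one unit's outbreak an unlikely explanation.

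I'd put this on the slide: "In Swiss ICUs, the later in the hospital stay a bloodstream isolate is obtained, the less likely first-line antibiotics are to cover it. About one in four is not covered in week one, nearly half in week two, and just over half thereafter. Consider time in hospital when choosing empirical therapy."

Show three bars with denominators and confidence intervals, and put your definition underneath. For a stewardship audience, it's also worth saying aloud that three quarters of first-week isolates remain susceptible to first-line drugs.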